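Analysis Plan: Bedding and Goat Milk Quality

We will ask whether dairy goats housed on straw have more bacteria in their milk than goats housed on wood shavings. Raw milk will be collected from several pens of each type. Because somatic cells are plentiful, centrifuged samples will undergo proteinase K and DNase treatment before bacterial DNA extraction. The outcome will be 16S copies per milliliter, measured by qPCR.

Samples will receive EDTA while they are still whole milk. We will mix 45 mL with 2 mL TE and 3 mL of 0.5 M EDTA (pH 8.0), then pellet the cells at 13,000 × g for 20 minutes at 4 °C.

This order keeps casein from forming a clot that probably hinders the protease during host depletion. A short EDTA treatment after spinning may look sufficient by calculation, but in cow's milk it yields about three- to fourfold less 16S signal.

That expectation has narrow support, and goat milk differs in casein composition. We will therefore first process replicate aliquots in both orders. The gain will be calculated as (1 + E)^ΔCt, where E is amplification efficiency and ΔCt is the late-addition Ct minus the early-addition Ct. Blanks will define background, and template dilutions will test inhibition.

Unless this check favors late addition, early addition will be fixed for all pens. We will compare mean log copy numbers between bedding types with the pen as the unit, and will not pool measurements from different preparation orders.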